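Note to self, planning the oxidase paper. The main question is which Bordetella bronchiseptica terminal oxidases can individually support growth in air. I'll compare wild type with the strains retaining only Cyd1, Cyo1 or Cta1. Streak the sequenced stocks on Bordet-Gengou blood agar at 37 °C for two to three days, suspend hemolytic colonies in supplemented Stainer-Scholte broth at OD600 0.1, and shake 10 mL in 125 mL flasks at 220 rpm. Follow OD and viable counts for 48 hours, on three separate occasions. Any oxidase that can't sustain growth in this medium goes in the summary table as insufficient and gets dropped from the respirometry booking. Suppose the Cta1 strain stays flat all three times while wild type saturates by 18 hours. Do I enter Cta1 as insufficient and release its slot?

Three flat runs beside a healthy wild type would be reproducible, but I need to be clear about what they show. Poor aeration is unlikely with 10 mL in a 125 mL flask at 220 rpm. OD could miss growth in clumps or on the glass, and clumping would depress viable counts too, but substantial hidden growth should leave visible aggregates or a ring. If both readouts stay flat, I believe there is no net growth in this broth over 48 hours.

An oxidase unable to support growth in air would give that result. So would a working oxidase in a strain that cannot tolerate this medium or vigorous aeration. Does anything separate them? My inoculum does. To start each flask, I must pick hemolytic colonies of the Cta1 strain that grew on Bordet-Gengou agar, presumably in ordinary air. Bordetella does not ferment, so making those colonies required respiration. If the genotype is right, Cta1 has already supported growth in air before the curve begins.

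My table makes a narrower claim, however, about sustaining growth in this medium, and blood plates cannot settle that. Nor can my flasks, since they also demand that cells raised on something else adjust to it. Wild type shows that the adjustment is possible with a full set of oxidases, but says nothing about the mutant. A fairer test of sustained growth would begin with cells already growing on the same nutrients.

That argument justifies a retest without promising a rescue. The rescue is simply a quirk of the Cta1 strain seen in a small amount of experimental work, with no established explanation. Colonies taken directly from Bordet-Gengou fail in Stainer-Scholte broth, whereas after one passage on Stainer-Scholte agar they grow in it at roughly the wild-type rate.

I will keep the booking and withhold the verdict. I will passage the mutant and wild type on the supplemented medium set with about 1.5% agar, at 37 °C until colonies can be picked. Then I will inoculate broth at OD600 0.1 from both kinds of plate, side by side on three occasions, and follow OD and viable counts for 48 hours. Growth only from the defined agar would show that the flat curves came from culture history, and I would then enter Cta1 as sufficient and use that route for respirometry.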